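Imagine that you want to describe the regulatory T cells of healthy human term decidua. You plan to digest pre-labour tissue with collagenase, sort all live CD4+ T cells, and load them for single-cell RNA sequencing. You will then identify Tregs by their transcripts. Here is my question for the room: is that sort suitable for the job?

Remember when Tregs go missing from these digests. Some express CD127, so a CD25-high CD127-low gate cuts off any above its boundary. If you were sorting Tregs specifically, you would start from CD25-high CD26-low and, since labs disagree in their results, compare both gates in your tissue for purity and recovery of FOXP3/Helios double-positive cells.

But look at what we are collecting: every live CD4+ T cell. Nothing is rejected on CD127, so Tregs bearing it reach the sequencer with the rest. Run the sort as designed, and assign Tregs from their transcripts.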